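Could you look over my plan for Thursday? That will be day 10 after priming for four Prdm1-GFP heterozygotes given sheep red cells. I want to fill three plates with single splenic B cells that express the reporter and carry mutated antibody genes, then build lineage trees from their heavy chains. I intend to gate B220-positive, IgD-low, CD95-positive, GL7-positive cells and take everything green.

Change one thing before Thursday: take GL7 out of the parent gate and plot it against GFP. Your present scheme omits bright cells with little or no GL7, and these carry germinal center levels of mutation, so they belong in your analysis. The likely explanation is that GL7 fades during plasma cell differentiation.

Use wild-type germinal center cells to decide where green begins, then separate dim from bright. Keep all your GL7-positive green cells and add the GL7-low or negative bright ones. Leave out the GL7-negative dim cells and the conventional B220-intermediate, CD138-positive plasma cells, since most of both are unmutated at day 10. Put GL7-low dim cells in separate wells because their status is unsettled. Avoid a blanket CD138 exclusion or zone gates, which would cost you useful cells.

Index-sort into 10 μl of capture buffer per well and proceed directly to reverse transcription and PCR. These gates are a practical choice without a demonstrated yield or purity advantage, so count the fractions first and allocate your three plates from those counts.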